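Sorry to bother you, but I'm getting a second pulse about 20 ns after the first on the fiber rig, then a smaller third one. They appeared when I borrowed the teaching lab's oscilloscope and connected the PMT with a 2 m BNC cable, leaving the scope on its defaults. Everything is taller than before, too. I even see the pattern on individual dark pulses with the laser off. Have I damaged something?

It's very unlikely you've damaged anything. This is almost certainly a cable reflection, because the scope defaults to a 1 MΩ input and your cable needs 50 Ω. The pulse bounces between scope and PMT, and the round trip through 2 m of coax takes about 20 ns. The high impedance also explains the taller pulses, and seeing echoes on dark pulses rules out the optics.

- Set the channel to 50 Ω with DC coupling, if it offers that.
- Otherwise, fit a 50 Ω feedthrough terminator at the scope end. A BNC tee with a 50 Ω cap, directly on the input, also works.
- If a small echo remains, check that the cable is 50 Ω, such as RG-58, since 75 Ω video cable looks nearly identical, and remove any spare adapters.

Then look at the dark pulses again. They should be single and about half as tall, so you may need to reduce the trigger threshold, but leave the PMT voltage as it was.

Retake any decays you recorded with the echoes, along with a fresh instrument response. Check the scope's bandwidth too, and turn off any bandwidth limit: a 100 MHz teaching scope has a rise time of about 3.5 ns, which will blur short lifetimes even when properly terminated.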